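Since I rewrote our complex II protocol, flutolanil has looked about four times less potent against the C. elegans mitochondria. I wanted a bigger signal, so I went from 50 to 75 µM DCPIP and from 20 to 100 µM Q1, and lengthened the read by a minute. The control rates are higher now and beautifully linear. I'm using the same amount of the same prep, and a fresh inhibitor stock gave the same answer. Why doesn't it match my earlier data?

The extra Q1 is almost certainly responsible. Flutolanil binds at the ubiquinone site of complex II, so more quinone means more competition and a higher IC50. For a competitive inhibitor, IC50 = Ki × (1 + [Q1]/Km), so your fivefold increase can shift it by up to fivefold. A fourfold shift would fit a Km of around 7 µM. With that Km, the control rate would rise by only about a quarter, so a much larger gain suggests that something else is contributing too.

The next candidate is a larger inhibitor-insensitive background, since more Q1 and DCPIP can increase dye reduction that bypasses the quinone site. This raises the bottom of the curve and inflates the IC50 if your fit forces it to zero. Check the plateau at saturating flutolanil, subtract a blank containing 10 to 20 mM malonate, and let the bottom float. With linear traces, the extra minute is unlikely to matter.

To settle it, run four flutolanil curves side by side, with 20 or 100 µM Q1 at each DCPIP concentration. Match the solvent throughout, including whatever comes in with the Q1, keep the succinate and inhibitor preincubation constant, and fit the same time window. I'd expect the IC50 to follow Q1 and barely move with DCPIP. If the original conditions don't restore the old value, try an untouched aliquot of mitochondria and check the Q1 stock concentration by absorbance.

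For continuity with your earlier data, go back to 20 µM Q1, keeping the extra DCPIP if it proves harmless. The longer read will still give you a larger absorbance change, because DCPIP recycles the quinone. If you prefer the new conditions, rerun your reference compounds and report the Q1 concentration with every IC50. To compare the two datasets, measure the Km over roughly 2 to 100 µM Q1 at a few flutolanil concentrations, then convert both to Ki if the inhibition is competitive.

If you want potency at the membrane's own quinone level, follow succinate:cytochrome c reductase at 550 nm with cyanide and no Q1 or antimycin. That route includes complex III, so check that the IC50 is much higher with glycerol-3-phosphate, which bypasses complex II.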